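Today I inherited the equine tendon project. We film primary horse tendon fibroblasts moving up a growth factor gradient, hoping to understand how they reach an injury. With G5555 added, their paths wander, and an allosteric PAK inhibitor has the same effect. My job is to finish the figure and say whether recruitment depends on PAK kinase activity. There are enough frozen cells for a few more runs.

If I simply wrote "kinase activity is required", I might be mistaking a gain of function for a loss. Inhibited PAK still binds its partners and seems to pile up in fibroblasts, driving surplus PI3K signalling that could drown out the gradient. Both drugs would do that on target, so their agreement settles little.

I can't assume horse cells behave this way. Findings vary between labs, and some cancer lines lose phospho-AKT instead. I'll begin with drug versus vehicle, measuring phospho-AKT over total AKT, spreading, and cortactin rings in at least 100 cells per replicate.

The deciding run needs vehicle, G5555, the PI3K inhibitor LY294002 at 10 µM, and the pair, added an hour before filming. For each, I'll subtract persistence without a gradient from persistence with one, using displacement over path length for equal durations.

If LY294002 alone kills the response, I learn nothing. Otherwise, once I've verified that both targets are suppressed, recovery means these cells can respond without PAK catalysis when PI3K is inhibited. A lingering deficit against LY294002 alone would support the requirement.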